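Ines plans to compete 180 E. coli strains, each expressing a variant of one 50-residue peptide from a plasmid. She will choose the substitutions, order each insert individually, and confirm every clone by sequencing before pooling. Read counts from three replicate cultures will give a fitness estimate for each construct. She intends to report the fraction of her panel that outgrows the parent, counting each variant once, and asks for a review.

These data arise from constructs made and verified one at a time, so their resemblance is intentional. In a random library, unplanned families of near-identical sequences can repeat the same evidence, and those must be clustered and counted as families. Ines, however, is choosing each substitution to learn what it does. Clustering would merge her panel and erase the very differences she wants to measure. Her plan is right. She should test each variant against the parent and divide the number that do significantly better by 180.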